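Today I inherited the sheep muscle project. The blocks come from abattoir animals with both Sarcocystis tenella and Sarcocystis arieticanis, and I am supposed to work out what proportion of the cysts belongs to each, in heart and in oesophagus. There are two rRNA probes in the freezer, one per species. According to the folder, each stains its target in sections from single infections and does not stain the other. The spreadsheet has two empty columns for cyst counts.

Two columns won't be enough. If I divide by their sum, any cyst that neither probe labels vanishes, and the more easily stained species gains share. Nothing in the folder shows that detection is complete in mixed infections. Above all, I need a Sarcocystis-wide probe on every block, since agreement in one sheep won't vouch for the next.

I'll cut four thin serial sections and use them, in order, for S. tenella, the genus, S. arieticanis, and haematoxylin and eosin. Several single infections of each species will get the same treatment, so that I can estimate relative sensitivity as species density over genus density.

Then I'll count cyst profiles per unit area in aligned regions, leaving out any signal that isn't a cyst. Calling S. tenella A, S. arieticanis B and the genus G, I'll record A/G, B/G and the unassigned part, 1 − (A + B)/G, separately for each organ. Extra genus sections will tell me how far counts drift through sampling alone.

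I can foresee three outcomes. If A + B equals G within that drift, I can use A/(A + B). If it is plainly greater, I'll look for cross-hybridization or a weak genus stain. If it is smaller, the S. tenella share lies between A/G and 1 − B/G before sampling error, and I won't call it the majority unless the bottom of that range is clearly over half.

I mustn't split the leftover cysts in the observed ratio. Dividing by my control sensitivities is defensible only if they hold steady across specimens and bring the sum into line with G. Failing that, I'll give ranges and consider a different rRNA target region. Any block without a genus result gets reported for detection only.

This reasoning comes from sparse observations on bird malaria, and the calculations are unvalidated, so my own slides must show whether there is a gap here. A third species, or a genus probe that favours one species, would break the bounds. I also can't infer competition, since I don't know when or in what order these sheep were infected.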